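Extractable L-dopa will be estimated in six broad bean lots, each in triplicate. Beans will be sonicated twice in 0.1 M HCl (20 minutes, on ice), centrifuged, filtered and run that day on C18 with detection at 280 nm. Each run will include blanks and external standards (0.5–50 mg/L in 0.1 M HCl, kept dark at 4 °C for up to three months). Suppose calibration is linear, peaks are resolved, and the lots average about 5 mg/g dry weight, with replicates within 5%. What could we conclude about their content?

Your standards are the first thing I would consider, because L-dopa oxidises, and a uniformly degraded series could stay linear while inflating every result. Oxidation is mainly a problem at neutral or alkaline pH, though. In 0.1 M HCl, cold and dark, losses should be small, and your standards would have to lose half their content to double the estimate. The same acid suppresses the beans' polyphenol oxidase, so substantial loss during cold extraction and same-day analysis is also unlikely.

Peak identity deserves a thought, since broad beans contain vicine and convicine, which are polar, absorb near 280 nm and can reach milligrams per gram. Either could inflate the result if it sat under the L-dopa peak. However, they can be separated on C18, and you have resolved peaks and an authentic standard for retention time. Provided that resolution includes these two compounds, there is little reason to suspect a large error. Your figure would be high for mature dry seed, where I would confirm the peak's spectrum, but L-dopa varies widely with maturity and tissue.

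You can conclude that these lots average about 5 mg of acid-extractable L-dopa per gram of dry weight, or 0.5%, with good repeatability, provided the injected extracts fall within your calibration range. Report each lot's mean and spread, along with the tissue and maturity, and avoid ranking lots that differ by only a few percent. The figure describes the beans as sampled, and does not establish total recovery or the content after cooking.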